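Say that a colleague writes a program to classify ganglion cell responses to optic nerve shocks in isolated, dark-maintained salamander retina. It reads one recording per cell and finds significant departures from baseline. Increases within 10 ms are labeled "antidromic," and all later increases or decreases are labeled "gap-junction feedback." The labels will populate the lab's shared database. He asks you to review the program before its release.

The detection code can stay, but the second label asserts a mechanism that a single recording cannot supply. It also merges two responses that behave differently. Prolonged suppression depends on coupling and inhibition, whereas the short excitation usually survives blockade of either. Anyone querying the database could come away with an exaggerated count of coupled responses.

Store excitation and suppression in separate fields, each defaulting to "effect of nerve stimulation." Do not let a missing antidromic spike or a negative bath control upgrade either field. Then accept matched recordings of each cell before and during 100 µM meclofenamic acid, and apply these rules.

If only suppression is lost, mark it "coupling-dependent" and mark excitation "persists in blocker." Avoid "intrinsic," since leftover coupling or chemical excitation could give the same result. If both are lost while antidromic and baseline firing are retained, mark both "consistent with coupling." If suppression is retained, return "verify block independently."

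Release the program with those rules, leaving the mechanism blank for any cell without drug data.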